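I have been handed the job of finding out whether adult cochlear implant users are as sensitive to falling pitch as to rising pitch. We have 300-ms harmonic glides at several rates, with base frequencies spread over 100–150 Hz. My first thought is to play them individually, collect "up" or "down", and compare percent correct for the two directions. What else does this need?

That comparison would confuse hearing with answering. Randomised bases don't stop listeners labelling shallow glides by height, and implant users frequently call steep falls "up".

I need a reference plus two glides, one reversed, sharing one frequency span, with listeners picking the mismatch. Both biases then mostly go, though implanted adults may retain some at steep rates.

Range-matched labels would give similar thresholds at d′ = 0.77, but that d′ combines both directions. Every mismatch trial contains both too. I'll run odd-one-out and report direction discrimination at 0.77, without interpreting lopsided errors as separate sensitivities.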